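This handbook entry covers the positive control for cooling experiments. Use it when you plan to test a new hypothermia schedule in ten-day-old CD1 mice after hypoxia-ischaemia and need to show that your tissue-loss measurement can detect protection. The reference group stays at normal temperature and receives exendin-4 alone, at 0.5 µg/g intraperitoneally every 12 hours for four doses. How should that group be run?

1. Keep the listed dose. Day-long hypoglycaemia and lack of benefit at 0.5 µg/g are problems of semaglutide in such pups. This group gets exendin-4, which is protective on this schedule and has no known tendency to make them hypoglycaemic, so no glucose supplements or readings are needed.

2. Weigh each pup, because dosing follows body mass. A 5 g animal needs 2.5 µg per injection.

3. Give injured littermates vehicle at matching times, so that handling is equal.

4. Measure tissue loss blind to avoid bias, and compare the groups as usual.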